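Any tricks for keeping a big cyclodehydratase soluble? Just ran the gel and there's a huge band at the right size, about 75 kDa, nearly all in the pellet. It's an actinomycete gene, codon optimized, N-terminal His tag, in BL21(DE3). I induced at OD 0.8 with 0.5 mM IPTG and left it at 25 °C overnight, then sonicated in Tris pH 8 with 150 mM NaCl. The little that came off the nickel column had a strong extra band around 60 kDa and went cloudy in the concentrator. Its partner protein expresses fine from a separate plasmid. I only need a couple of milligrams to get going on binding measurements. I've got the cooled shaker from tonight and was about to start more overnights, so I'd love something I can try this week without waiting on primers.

My best bet is to coexpress it with its partner and induce colder, since these proteins often fold poorly alone. The 60 kDa band is probably GroEL holding misfolded protein, and the clouding suggests the buffer needs work too.

If the plasmids have compatible origins and different markers, cotransform today, and start overnights of your current strain for comparison. Grow to OD 0.6, chill for 15 minutes, then induce with 0.1 mM IPTG at 16 °C for 18 to 20 hours. Compare soluble fractions and nickel bead eluates from 50 mL cultures, then grow 4 to 6 L of the winner. Even 0.5 mg per litre is enough. If the plasmids are incompatible, lyse the two pellets together, which can stabilize whatever has folded.

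Lyse in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol, 0.5 mM TCEP and 20 mM imidazole, sonicating in short bursts on ice. Try half of one test pellet in your old buffer to see how much of the problem is extraction. To shift GroEL, wash the column with 20 volumes of lysis buffer plus 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl.

Desalt straight after elution, keeping the glycerol, TCEP and at least 300 mM salt. Concentrate in five-minute spins, mixing between them, and stop around 1 mg/mL. That is about 13 µM, enough for many binding experiments, especially if you titrate in the other component. Check it by size exclusion first, because soluble aggregates give misleading curves.

If binding to the partner is what you're measuring, you'll need it expressed alone, so use the same cold induction with a borrowed GroEL/GroES plasmid such as pGro7. That is also the next thing to try if the partner doesn't help. Order primers for a cleavable MBP fusion now as your fallback, which is a better prospect than refolding something this large.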